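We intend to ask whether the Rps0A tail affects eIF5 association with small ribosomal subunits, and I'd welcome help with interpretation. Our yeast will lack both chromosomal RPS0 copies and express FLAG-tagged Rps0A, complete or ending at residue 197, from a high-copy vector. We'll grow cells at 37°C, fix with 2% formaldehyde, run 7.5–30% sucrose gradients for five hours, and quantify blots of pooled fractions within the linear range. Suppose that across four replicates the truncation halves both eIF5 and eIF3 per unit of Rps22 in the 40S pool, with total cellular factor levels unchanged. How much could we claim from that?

Let's follow the subunit first. Poor assembly of truncated Rps0A could leave fewer 40S particles, but dividing by Rps22 corrects for that, and unassembled Rps0A never enters our ratio. Immature particles are subtler, because they carry Rps22 without the normal factor complement. They would have to make up an extra half or so of the pool to explain everything. That takes a substantial maturation defect, which is less likely with the conserved core retained, and probing those fractions for 20S pre-rRNA would check it.

Next we follow the factors. Unchanged totals exclude degradation, and formaldehyde limits loss during the spin. Any remaining loss should affect both strains similarly unless the mutant complexes are less stable, which is itself the effect of interest. Displaced factors should appear in lighter fractions.

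Finally, eIF5 is held on the subunit partly through eIF3, so their equal decline could come entirely from weaker eIF3 anchoring.

We could claim that the tail beyond residue 197 promotes association of eIF5 and eIF3 with 40S particles in cells at 37°C, with its removal roughly halving occupancy. We could not claim direct tail–eIF5 contact, an eIF3-independent effect or a twofold affinity change, which would require binding assays with purified components.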